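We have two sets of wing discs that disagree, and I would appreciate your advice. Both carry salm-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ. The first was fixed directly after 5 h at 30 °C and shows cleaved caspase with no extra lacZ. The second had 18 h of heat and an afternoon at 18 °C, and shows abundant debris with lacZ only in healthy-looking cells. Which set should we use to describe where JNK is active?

Neither set can tell you whether the dying cells activate JNK. The first was probably fixed before the reporter had accumulated, which takes hours after caspase turns on. In the second, the dying cells have probably gone so far that their reporter is depleted.

Collect a third set between those stages. Shift larvae from 18 °C to 30 °C for 6 h, then give them 6 h back at 18 °C before dissecting. You will get a smaller ablation, but should see lacZ in dying cells as well as survivors. Process end-of-pulse discs and equally shifted discs without hid in parallel.

This schedule rests on limited, qualitative evidence with a different driver, so add recoveries of 12 and 24 h on the first run. Favor longer recovery if you see caspase alone, and reduce the heating if you again find extensive debris with only survivors labeled.

Finally, record GFP independently of caspase. Labeled survivors within the salm domain have expressed Hid themselves, so they are not proof of a signal from dying cells.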